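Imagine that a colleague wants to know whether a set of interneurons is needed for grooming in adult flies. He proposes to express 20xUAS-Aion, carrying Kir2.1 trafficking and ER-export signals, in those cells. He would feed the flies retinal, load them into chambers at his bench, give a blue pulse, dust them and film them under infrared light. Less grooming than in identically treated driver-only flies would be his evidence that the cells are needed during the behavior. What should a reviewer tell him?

His design cannot distinguish flies that groom less when the channel opens from flies that groomed poorly all along. Strongly expressed Aion with these signals can impair behavior before activation in larvae. Whether adults share the problem is unknown, so he should take the precaution and measure their baseline.

1. Start with 5xUAS-Aion, a level sufficient for silencing in larvae. If a construct must be made, pUAST-attB at attP2 is a workable choice. If he already has the 20xUAS flies, the following steps will decide whether he can keep them.
2. Raise experimental, driver-only and effector-only flies in darkness, with the same retinal feeding. Load the chambers under dim red light. Aion stays open after illumination ends, so an exposure at the bench could carry into the recording.
3. Dust and film all three genotypes without a blue pulse. This is the most important addition, because it shows whether the experimental flies begin with normal grooming.
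4. If they differ from the controls, exclude stray light from windows, monitors and indicator lamps. Apply 595 nm closing light, starting from the larval setting of 7 mW/cm², and retest.
5. If grooming recovers, improve light control throughout handling and filming. If it does not, try lower expression first and repeat the comparison.
6. When the baselines match, measure grooming before opening, after opening and after closing, with equivalent dusting for each condition. A starting point for opening is 460 nm light at 8 mW/cm² for about 5 seconds. Give the controls the same light, so that a reaction to the flash is not mistaken for silencing.

If the flies begin like their controls, groom less with Aion open and recover when it closes, he should keep the line and conclude that activity in these cells contributes to grooming.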